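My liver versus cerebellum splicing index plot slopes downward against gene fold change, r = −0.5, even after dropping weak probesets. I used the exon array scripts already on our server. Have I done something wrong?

Probably not, but check whether the scripts use PLIER for exons and IterPLIER for genes. IterPLIER tends to give larger changes, so exons look skipped in up-regulated genes and included in down-regulated ones, even after filtering. If so, rerun both levels with apt-probeset-summarize -a rma. The correlation should fall to near zero.

Check too that the scripts subtract log2 gene signal from log2 exon signal (RMA output is already log2), use core probesets for gene estimates, and require gene expression in both tissues.

If a slope remains, probesets limited by background or saturation may be changing less than their gene. Replot genes changing less than twofold. If the slope largely disappears, prioritize those. If it persists, check background correction and rank by residuals from a loess fit against fold change. FIRMA offers a second opinion, but even with a flat plot, inspect exon profiles and confirm your best candidates by RT-PCR with flanking primers.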